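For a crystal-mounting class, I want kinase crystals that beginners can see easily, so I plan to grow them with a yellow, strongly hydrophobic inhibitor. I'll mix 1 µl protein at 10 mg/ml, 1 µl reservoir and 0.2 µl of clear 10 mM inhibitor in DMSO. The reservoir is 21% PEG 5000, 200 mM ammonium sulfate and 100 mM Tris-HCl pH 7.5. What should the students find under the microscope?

Think about the moment of mixing, when a substance with little affinity for water is suddenly surrounded by it. The original solvent becomes too dilute to do its job, and anything above the new solubility limit tends to settle out.

For you, that means roughly 0.9 mM inhibitor with only 9% DMSO to support it, and sulfate present too. The students may find yellow sludge and nothing to mount, and you might blame the protein preparation. Any yellow grains could also be plain compound. How badly your particular inhibitor behaves can only be learned from a drop, so make one now with buffer in place of kinase.

Precipitation from a perfectly clear DMSO stock can be heavy enough to stop crystals forming, and delivering the same dose in a different solvent can bring them back. If your test drop clouds heavily, combine 250 µl Cremophor EL, 245 µl ethanol, 400 µl PEG 400, 5 µl of 1 M Tris-HCl pH 8.0 and 100 µl water. Dissolve dry inhibitor in this at 10 mM and use 0.2 µl per 2 µl drop. The surfactant probably shelters it in micelles. Success isn't assured with a new inhibitor, so rehearse with both stocks, including ligand-free drops, before preparing the class trays.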